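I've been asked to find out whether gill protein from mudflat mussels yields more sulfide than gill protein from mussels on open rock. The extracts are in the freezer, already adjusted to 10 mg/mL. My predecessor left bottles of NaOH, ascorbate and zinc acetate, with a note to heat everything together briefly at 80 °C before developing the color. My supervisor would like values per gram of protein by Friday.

Numbers rushed out with those bottles would probably understate both groups, because ascorbate strongly suppresses the yield in NaOH at that temperature. I don't need a reductant at all, as alkali does the releasing.

So I'll combine 50 µL of extract with just 100 µL of 0.4 M trisodium phosphate, which is steadier than NaOH, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Only then will I cap and shake for 45 minutes at 95 °C. That timing suits albumin, so I'll confirm that longer heating adds nothing for gill.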